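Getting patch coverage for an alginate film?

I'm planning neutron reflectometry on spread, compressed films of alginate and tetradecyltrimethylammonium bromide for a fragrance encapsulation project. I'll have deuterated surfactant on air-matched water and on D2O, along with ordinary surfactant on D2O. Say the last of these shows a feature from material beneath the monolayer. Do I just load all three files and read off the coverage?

Best answer: Do that fit, but treat it as a baseline. With spread hyperbranched polyethylene imine/dodecyl sulfate held at 40 mN/m, two of your three combinations jointly give about 40% patch coverage, whereas deuterated surfactant on D2O resolves none. Whether alginate does anything similar needs checking, because if it does, your single number would be forced on data that don't support it.

Refit three times, each time letting a different file have its own coverage, with zero allowed. Expect no particular direction. If none of these is clearly better, use the baseline.

If one is, give shared coverage another chance with different realistic alginate depth profiles and proton exchange fractions, since an added parameter can mask a modelling error. Only when those fail should you try detaching that one file. Describe a zero as "no structures resolved."

To argue that deuteration really changes the film, do ellipsometry on several films per isotopic composition at the same pressure, subtracting the bare liquid and averaging over time. Unless you get a repeatable shift that matches the fit and exceeds the scatter, leave that claim out.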